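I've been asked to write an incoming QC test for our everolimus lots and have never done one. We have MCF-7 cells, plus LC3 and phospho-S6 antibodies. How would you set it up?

I'd measure phospho-S6 inhibition against a reference lot. It tracks mTORC1 activity closely, whereas LC3 is too indirect and variable for QC.

1. Dissolve new and reference lots at 10 mM in anhydrous DMSO and store single-use aliquots at -80 °C, protected from light.
2. Seed about 150,000 MCF-7 cells per well in 12-well plates, aiming for 60 to 70% confluence at treatment. Keep passage range and serum lot consistent.
3. Treat both lots side by side for two hours in fresh complete medium, using eight threefold dilutions from 30 nM plus vehicle, all at 0.1% DMSO. A single high dose would pass even badly degraded material.
4. Lyse on ice with phosphatase inhibitors. Blot for phospho-S6, ideally Ser240/244, and normalise to total S6 or total protein, avoiding saturated bands.
5. Fit the curves and calculate the ratio of the IC50s.

Before setting limits, run the reference against itself on three days, including a deliberately threefold diluted sample to prove that you can detect a weak lot. A reasonable provisional pass is an IC50 within twofold of the reference, with at least 80% maximal inhibition. If the reference fails, repeat the run.

If you add LC3 as supporting evidence, establish its direction with the reference lot first. A rise is likelier here, but high doses of an mTOR inhibitor may lower LC3-II in cells with high basal autophagy by speeding its clearance, in which case chloroquine should prevent the fall.

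Check each certificate of analysis too. This assay only catches large potency losses, so identity, purity or any clinical use requires validated analytical testing such as HPLC or LC-MS.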